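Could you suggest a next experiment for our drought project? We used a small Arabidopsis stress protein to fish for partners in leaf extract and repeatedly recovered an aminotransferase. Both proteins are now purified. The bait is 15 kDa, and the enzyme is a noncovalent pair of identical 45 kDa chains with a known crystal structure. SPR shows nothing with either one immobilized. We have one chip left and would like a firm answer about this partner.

Spend that chip on single aminotransferase chains. Leaf extract may supply some, whereas your purified enzyme is largely paired, hiding any site between the chains in either layout.

1. Attach a small amount of enzyme by gentle amine coupling, aiming to anchor just one chain per pair. Write down the response.
2. Wash off the partner chain with 10 mM glycine for 30–60 seconds, followed by running buffer. Lower the pH stepwise from 3 toward 2 if necessary.
3. Look for a stable 50% loss. Until you have verified separation, a blank trace settles nothing.
4. Titrate bait from 0.05 to 25 µM. With one site per chain, the ceiling is 15/45 of the remaining response.
5. Include an irrelevant analyte and an irrelevant acid-treated surface. Both controls should stay blank.

Retain the partner for specific, dose-dependent binding, and reject it if confirmed monomers are negative too, provided they tolerate the acid. Support for this approach is limited, so cross-check a positive by flowing interface and non-interface peptides (15–20 residues, initially 20 µM) over immobilized bait.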